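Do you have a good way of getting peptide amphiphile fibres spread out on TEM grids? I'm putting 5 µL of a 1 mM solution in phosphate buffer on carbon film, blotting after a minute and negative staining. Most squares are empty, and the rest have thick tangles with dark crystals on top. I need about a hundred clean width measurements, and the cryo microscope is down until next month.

My best bet is that the carbon is hydrophobic, which would explain the empty squares and tangles, and that phosphate is precipitating your stain, assuming it's a uranyl salt. At 1 mM you probably also have about ten times too much material. I'd try this:

1. Glow discharge the grids for 30 to 60 seconds at about 15 mA and use them within half an hour. The drop should spread rather than bead. A brief, gentle plasma clean also works.
2. Dilute to 50, 100 and 200 µM, each immediately before application, since the fibres may disassemble on standing. Use HEPES or Tris at your usual pH and ionic strength, and mix gently without sonicating.
3. Apply 5 µL for a minute and blot from the edge, leaving a wet film.
4. Touch the grid to two or three drops of water on Parafilm, for a couple of seconds each, to remove the phosphate.
5. Touch it to one drop of filtered or freshly spun 2% uranyl acetate, blot, and stain on a second for 30 seconds. Blot to a thin film and air dry.

Make a buffer-only grid by your old method too. Crystals there confirm that they come from the buffer and stain. If the new grids wet well but stay empty, adsorb for five minutes. Negatively charged fibres can stick poorly to discharged carbon, so pretreat it with 0.01% polylysine and rinse. If washing or the acidic stain damages the fibres, use 2% phosphotungstate at pH 7, which tolerates phosphate.

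For widths, aim for 0.3 nm per pixel or finer and measure perpendicular profiles, averaged along short, isolated stretches. Take one value per fibre across several squares and at least two preparations. Drying can flatten fibres, so report these as negative-stain widths and check a subset when cryo returns.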